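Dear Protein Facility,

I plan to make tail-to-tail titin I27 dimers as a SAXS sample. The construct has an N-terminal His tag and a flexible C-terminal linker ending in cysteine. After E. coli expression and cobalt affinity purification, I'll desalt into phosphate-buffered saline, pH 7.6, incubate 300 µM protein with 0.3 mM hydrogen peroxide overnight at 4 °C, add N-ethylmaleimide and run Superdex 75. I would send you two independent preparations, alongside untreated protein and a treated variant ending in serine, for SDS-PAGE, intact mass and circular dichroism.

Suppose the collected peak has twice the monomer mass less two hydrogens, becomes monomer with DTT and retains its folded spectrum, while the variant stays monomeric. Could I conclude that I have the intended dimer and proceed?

Joining proteins through an engineered cysteine works most cleanly when that residue is the only available thiol and the rest of the molecule tolerates the oxidant. Wild-type I27 has two cysteines of its own, at positions 47 and 63, so a reducible dimer could in principle contain the wrong linkage. Any single disulfide would give twice the monomer mass less two hydrogens.

Those native cysteines, however, are buried in a very stable fold, and cold buffer at pH 7.6 gives them little opportunity to emerge. The treated serine variant tests this directly, since it retains both and stays monomeric. It does not by itself exclude a bond between one molecule's tail and another's core, but that product would leave an exposed tail cysteine unpaired. N-ethylmaleimide would then add about 125 daltons, or overoxidation would add 32 or 48, and the stated mass shows neither.

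Peroxide coupling also depends on thiols reacting faster than other side chains. Methionine could oxidize, and traces of cobalt carried on the His tag could promote local damage. Yet the peroxide is only twice the amount needed to pair all the tails, and oxygen additions would appear in steps of 16 daltons, readily resolved for a dimer this small. Metal bridging between tags would not explain a covalent species of the observed mass, and it should affect the variant equally. The retained circular dichroism spectrum argues against substantial unfolding.

For SAXS, leftover monomer could bias the apparent size, but Superdex 75 suits the separation of species of roughly 12 and 24 kilodaltons, and capping free thiols suppresses later disulfide exchange. The flexible linker will allow a range of domain orientations, which is a property of the intended molecule.

On those results, the risk of a wrongly linked or chemically damaged dimer is low. It can be concluded with high confidence that the peak is the intended tail-to-tail dimer, and the work should go ahead as planned.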